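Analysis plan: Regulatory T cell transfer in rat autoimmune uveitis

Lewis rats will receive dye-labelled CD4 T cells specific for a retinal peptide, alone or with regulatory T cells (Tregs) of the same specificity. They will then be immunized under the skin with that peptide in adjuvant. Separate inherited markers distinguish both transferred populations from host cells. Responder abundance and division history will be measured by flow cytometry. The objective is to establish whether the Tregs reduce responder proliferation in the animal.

Rationale. The conclusion will rest on several organs followed over consecutive days. Divided responders normally leave the draining node, and Tregs appear to delay that exit. One early node sample could therefore contain more responders, with greater dye dilution, in rats whose response is actually suppressed.

Schedule. Five rats per arm will be sampled on each of days 3, 4 and 5. A responder-only pilot will shift or extend these days to cover initial division, appearance in the spleen and declining node numbers.

Counts. Draining nodes, spleen, a non-draining node and eyes will be processed separately. Counting beads will give live responders per organ, with transferred Tregs excluded.

Division. Profiles will be compared within each organ and day. The expansion index will be ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ is the cell number in generation i. It does not correct for emigration, and it will be omitted when undivided or divided cells are too sparse to fit. Resolution is lost by roughly nine divisions, so late samples may understate suppression.

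Other explanations. Annexin V and a viability dye will assess death. CXCR3 will be measured for the Th1 response, because impaired homing could lower counts in the eye.

Decision rules. Reduced proliferation will be supported by less dilution and lower counts across organs with unchanged apoptosis. An excess of divided cells in the node alongside a shortage in spleen and eyes will suggest retention. Node counts that climb with Tregs while dropping in controls will suggest delayed exit.

Verification. Two further arms, with and without Tregs, will receive the egress blocker FTY720 daily from just before immunization. Divided responders must be nearly absent from their spleens. A remaining proliferation deficit would be hard to attribute to egress.

Limits. Retention is an inference from cell distributions in one mouse infection model, and the paired drug check is unvalidated. Timing and effect size may differ in immunized rats.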